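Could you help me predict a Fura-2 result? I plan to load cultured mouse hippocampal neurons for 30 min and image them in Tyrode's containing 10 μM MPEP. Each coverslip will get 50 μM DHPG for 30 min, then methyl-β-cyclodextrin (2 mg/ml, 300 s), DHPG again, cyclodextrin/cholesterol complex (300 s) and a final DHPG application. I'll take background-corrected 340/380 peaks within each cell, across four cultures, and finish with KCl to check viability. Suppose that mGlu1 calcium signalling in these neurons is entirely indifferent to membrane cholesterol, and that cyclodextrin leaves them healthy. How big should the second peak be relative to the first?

The comparison depends on whether the cells have returned to their starting state by the second application. DHPG activates group I mGlu receptors, and with MPEP blocking mGlu5, your peak should mainly reflect mGlu1 driving IP3-mediated calcium release. Some desensitisation follows any agonist pulse, and after a brief one with a good wash it might be small enough to ignore.

Here, though, you are giving a near-maximal concentration for 30 minutes. Kinase-dependent uncoupling of mGlu1 develops within seconds to minutes, internalisation follows over minutes to tens of minutes, and sustained stimulation can also draw down the calcium stores. The 300 s in cyclodextrin may allow some refilling, but is unlikely to restore the receptors fully.

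That loss pushes in the same direction as the cholesterol effect you are looking for. Comparing within cells and across four cultures won't remove it, because every cell gets the same order. KCl won't reveal it either, since it tests voltage-gated calcium entry. Even a rebound after cholesterol repletion could just be recovery with time.

I would shorten DHPG to roughly 30 s, find a wash interval that gives repeatable peaks, and run matched coverslips with vehicle replacing both cyclodextrin steps. Cholesterol independence would then appear as equal second-to-first ratios in the two groups.

As written, expect the second peak to be clearly smaller than the first, possibly only a small fraction of it, even though cholesterol plays no part.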